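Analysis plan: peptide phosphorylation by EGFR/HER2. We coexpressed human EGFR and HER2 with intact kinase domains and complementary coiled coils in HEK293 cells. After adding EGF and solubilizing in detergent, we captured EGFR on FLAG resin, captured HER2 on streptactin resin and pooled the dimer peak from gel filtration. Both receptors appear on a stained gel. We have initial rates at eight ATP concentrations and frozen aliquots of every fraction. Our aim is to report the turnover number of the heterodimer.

We will establish the pool's composition before assigning its rate to EGFR/HER2. EGF drives EGFR homodimerization much more strongly than heterodimerization, and even after this purification roughly half the dimers could be homodimers. The two species coelute, and their mixture shows both bands. Evidence for that proportion is limited, so we will measure our own.

1. We will give the receptors different fluorescent tags and run fluorescence-detection gel filtration with and without EGF and coiled coils. Ready homodimer formation alongside tether-dependent heterodimer formation will signal likely contamination.

2. Most importantly, we will measure the EGFR:HER2 molar ratio, R, in the assayed pool by quantitative mass spectrometry and check for drift across the peak. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1).

3. We will cross-check f by cryo-EM, allowing for both species and counting particles before discarding classes. Ectodomains tilted relative to the micelle suggest heterodimers, whereas perpendicular ones suggest homodimers. Counts only approximate solution abundance.

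4. We will replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation. Replacing HER2's arm, residues 270–285, impairs both and supplies a negative control. Neither variant is validated for purification or turnover measurements, so we will measure their composition too.

5. We will assay EGFR homodimers under matched conditions to obtain k_AA. With k_obs expressed per total dimer, heterodimer turnover is k_AB = [k_obs − (1 − f) × k_AA]/f. We will propagate the uncertainty in f. This mass balance assumes independent contributions and is untested here, so we will compare it with the EGFR arm variant's rate.

At f = 0.5, true turnover could lie between zero and twice the observed rate. Until f is known, we will report the preparation's activity with the homodimer contribution undetermined. Even the corrected value will describe tethered complexes in detergent, since contacts in cells are transient.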